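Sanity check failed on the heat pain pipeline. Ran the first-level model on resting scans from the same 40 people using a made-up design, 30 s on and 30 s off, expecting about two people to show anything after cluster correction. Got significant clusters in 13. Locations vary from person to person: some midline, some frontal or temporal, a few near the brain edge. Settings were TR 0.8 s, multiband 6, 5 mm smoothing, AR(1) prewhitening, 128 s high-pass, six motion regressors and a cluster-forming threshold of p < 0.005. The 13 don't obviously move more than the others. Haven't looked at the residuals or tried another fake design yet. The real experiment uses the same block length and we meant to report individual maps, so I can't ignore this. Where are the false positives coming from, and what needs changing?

The likeliest cause is leftover autocorrelation: AR(1) is inadequate at TR 0.8 s, so slow noise inflates your statistics.

1. Check residual spectra for excess power around 0.017 Hz, then switch to SPM's FAST or AFNI's 3dREMLfit.
2. Tighten the cluster-forming threshold to p < 0.001, since parametric correction is liberal at 0.005.
3. Add aCompCor and motion spike regressors, plus respiratory ones if recorded. Breathing varies at your block frequency, and pain can synchronise it with the task.

After each change, rerun about 20 fake designs with shifted onsets and similar block lengths, aiming for roughly 5% of maps showing anything. If the rate stays high, set your cluster threshold at the 95th percentile of maximum cluster sizes from those null maps.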